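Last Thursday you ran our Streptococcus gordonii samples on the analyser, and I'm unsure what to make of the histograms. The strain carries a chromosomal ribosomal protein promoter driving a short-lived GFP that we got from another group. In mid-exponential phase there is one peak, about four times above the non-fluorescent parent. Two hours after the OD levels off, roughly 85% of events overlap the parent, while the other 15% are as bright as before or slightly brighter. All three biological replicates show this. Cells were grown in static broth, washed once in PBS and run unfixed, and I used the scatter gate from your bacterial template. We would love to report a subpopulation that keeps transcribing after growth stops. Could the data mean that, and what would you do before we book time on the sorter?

It could, but the histograms alone do not show it. My first suspicion is that the bright 15% have stopped degrading GFP. Tagged GFP is usually cleared by ATP-dependent Clp proteases, so cells that run out of energy or die can retain their exponential-phase signal while healthier neighbours go dark. That would be just as reproducible across replicates.

Chains are the next possibility, since a chain of dim cells counts as one brighter event, and a general bacterial scatter gate will not exclude them. Static growth can also leave immature GFP that lights up during washing.

Before booking the sorter, I would do the following:

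- Replot the existing files as GFP against scatter and pulse width, with the stationary-phase parent for comparison. If bright events are the largest, suspect chains, and confirm by microscopy.
- Add rifampicin to part of a culture as the OD levels off, and chloramphenicol to another, at about ten times the MIC. Compare them with untreated cells after one and two hours. If the bright fraction persists, it does not need new synthesis. If it disappears only with the drugs, continued expression becomes plausible. Treat exponential cells too, to confirm that the signal decays under these conditions.
- Include propidium iodide, with a heat-killed control, to see whether bright cells have damaged membranes. Unstained cells could still be energy depleted.
- Run samples immediately after washing and after 20 minutes of aeration in neutral PBS, to check for maturation or pH recovery.

Run the drug test first if time is short, and ask the other group which tag they used and whether they measured its stationary-phase half-life.

If the bright events are intact single cells that depend on new synthesis, sort both fractions for plating and gfp RT-qPCR. A flat OD can hide a growing minority, so check that by time-lapse imaging. For now, you can report a subpopulation that remains fluorescent.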